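A hasty reader of a cortical image might take missing gephyrin, the customary marker of inhibitory synapses, to mean a missing synapse. Yet real synapses can lack detectable gephyrin, more often on cell bodies than on dendrites. Requiring it distorts the comparison between the two.

Likewise, a bead on a rotary motor may be dismissed because its track is a blob instead of a ring. Many such beads are rotating, and excluding them can bias speeds downward. In each case, absence of the customary sign is confused with absence of the thing itself.

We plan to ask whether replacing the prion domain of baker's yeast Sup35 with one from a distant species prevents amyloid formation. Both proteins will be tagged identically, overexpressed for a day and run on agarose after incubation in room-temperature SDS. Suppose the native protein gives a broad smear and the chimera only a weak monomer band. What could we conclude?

A new protein is being judged by its familiar relative's signature, so failures of detection will fall on one side of the comparison. The unheated smear corresponds to gephyrin or the ring. Relying on it could make a swap that toughens amyloid appear to abolish it.

We could conclude only that no chimeric polymer was detected migrating unheated. Amyloids of unfamiliar prion domains can partly survive boiling, and some enter the gel only afterwards, probably as fragments of larger assemblies. This is documented for one ortholog, and its frequency is unknown.

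Split both lysates in 1% SDS and 50 mM DTT, and treat for 7 minutes at room temperature or in boiling water. Run the pairs together and include the wells in the transfer. The native smear should collapse, confirming adequate heating. Count a chimeric smear in either lane as evidence of amyloid, without requiring conversion to monomer, and check for thioflavin T staining in cells.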